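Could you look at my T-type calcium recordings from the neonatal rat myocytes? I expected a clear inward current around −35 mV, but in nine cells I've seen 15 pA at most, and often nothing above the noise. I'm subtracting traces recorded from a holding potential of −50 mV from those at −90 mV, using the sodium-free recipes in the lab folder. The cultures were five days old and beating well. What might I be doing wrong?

My best bet is culture age. T-type current in neonatal ventricular cells is only a few pA/pF and tends to decline in culture, so 15 pA in a 20 pF cell could be real. First, step from −50 to +10 mV. A healthy L-type current, roughly 5 pA/pF or more, points to the first three causes below, and a weak one to the last.

1. Expression has fallen. Record at one to two days in culture, using one- to two-day-old pups. Good beating doesn't require T-type channels.
2. There is too little charge carrier. If the recipe has 1 to 2 mM calcium, use 5 to 10 mM and test from −70 to 0 mV, since the peak will shift positive. Barium mainly boosts L-type current.
3. The protocol is losing current. Hold at −100 mV with five seconds between sweeps. If the raw −50 mV traces contain a transient current, you're subtracting signal, so use −40 mV instead.
4. The solutions or recordings are poor. Make fresh internal with 5 mM MgATP and 10 mM EGTA, and record within ten minutes of break-in.

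If your bath lacks TTX, try adding 30 µM. Even without sodium, sodium channels can pass calcium inward and pipette cesium outward. Both survive your subtraction, so they might mimic or hide a small T-type current.

Average five to ten sweeps and confirm any current with 1 µM TTA-P2. If young cells still show nothing, test your solutions on cells transfected with Cav3.1 or Cav3.2.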